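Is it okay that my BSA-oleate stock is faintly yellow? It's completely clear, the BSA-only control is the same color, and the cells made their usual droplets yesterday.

Yes, that's fine, so keep using it. BSA solutions are normally pale straw to yellow, especially at the concentrations used for fatty acid stocks, because albumin carries traces of bound pigments. Your BSA-only control is the same color, which points to the albumin as the source. The clear solution suggests the oleate is staying complexed, and yesterday's droplets show that the cells are taking it up as usual.

To keep it that way, store single-use aliquots at -20 °C, protected from light, since oleate slowly oxidizes with exposure to air. Thaw them at 37 °C and mix gently to avoid foaming. Use the same BSA lot for the stock and its control, and don't be surprised if the next lot is a slightly different shade.

I would only make a fresh batch if it became noticeably darker than the control, developed cloudiness or a precipitate that persisted after warming, or started giving fewer droplets or unexpected toxicity at your usual dose.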